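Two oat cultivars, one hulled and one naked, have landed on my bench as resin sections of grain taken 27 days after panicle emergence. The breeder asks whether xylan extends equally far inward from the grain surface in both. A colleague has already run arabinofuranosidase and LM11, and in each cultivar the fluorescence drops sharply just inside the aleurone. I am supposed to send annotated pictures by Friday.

A quick reply would wrongly put the edge of the xylan where antibody access ends. Removing arabinose leaves three or four subaleurone layers masked, with acetylation the likely but unproven cause. I'll take fresh sections of both cultivars through urea (2 M, 30 minutes), PBS and NaOH (initially 0.1 M, 30–60 minutes, room temperature), adjusting until labeling plateaus with the tissue intact. Once they are washed neutral and blocked, they get LM11. I'll check those layers against enzyme-treated neighbors at equal exposure and draw the breeder's boundaries on the alkali images.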